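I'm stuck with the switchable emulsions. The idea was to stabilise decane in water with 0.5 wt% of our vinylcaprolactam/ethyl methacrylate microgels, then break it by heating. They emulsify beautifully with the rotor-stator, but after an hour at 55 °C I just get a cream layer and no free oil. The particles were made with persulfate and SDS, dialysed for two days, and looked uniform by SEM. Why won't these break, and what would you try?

My best bet is that the microgels collapse but stay on the droplets. Persulfate leaves charged groups that keep the layers repelling each other, while ethyl methacrylate makes the particles firmer and more strongly anchored, so they behave like ordinary Pickering stabilisers when hot. At 0.5 wt%, you probably also have spare particles to fill any gaps opened by shrinkage. Residual SDS is the other main suspect, since two days of dialysis often leaves some and SEM won't reveal it.

Compare three vials at 55 °C: your usual emulsion with 0.1 M NaCl added, one made with 0.05 to 0.1 wt% microgel, and one made with particles centrifuged and redispersed three to five times. Free oil points to charge, excess coverage or SDS, respectively. Wash the particles cold, when they are swollen and release surfactant more easily.

Stir gently while hot or give the cream a brief warm spin, because weakened droplets often need pushing together. Check for oil before cooling, as shaking afterwards can emulsify it again.

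I would expect clean particles, lower loading and a little salt together to give you the best chance. If that only gives a thicker cream, compare DLS sizes at 20 and 55 °C. If they barely differ, check composition by NMR, since some fast-reacting hydrophobic comonomers give uniform particles with little vinylcaprolactam, though ethyl methacrylate may not. Remake them with half the ethyl methacrylate, less crosslinker and no SDS, adding the methacrylate a few minutes after initiation if vinylcaprolactam was low, and confirm by DLS that they shrink substantially by 55 °C.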